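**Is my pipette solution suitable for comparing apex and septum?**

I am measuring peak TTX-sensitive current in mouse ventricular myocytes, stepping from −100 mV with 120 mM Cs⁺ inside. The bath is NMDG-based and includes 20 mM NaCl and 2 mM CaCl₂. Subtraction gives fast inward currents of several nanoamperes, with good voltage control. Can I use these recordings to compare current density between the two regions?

**Best answer**

Yes, you can. Internal Cs⁺ becomes a problem in a Na⁺-free bath, where its small efflux through Na⁺ channels survives TTX subtraction and can hide the tiny inward Ca²⁺ current. That measurement needs impermeant NMDG⁺ in the pipette. Your bath contains 20 mM Na⁺, so you are recording a large Na⁺ current, and Cs⁺ efflux is negligible near its peak. Keep your solution, divide each cell's difference current by its capacitance, and compare the regional current–voltage curves as usual.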